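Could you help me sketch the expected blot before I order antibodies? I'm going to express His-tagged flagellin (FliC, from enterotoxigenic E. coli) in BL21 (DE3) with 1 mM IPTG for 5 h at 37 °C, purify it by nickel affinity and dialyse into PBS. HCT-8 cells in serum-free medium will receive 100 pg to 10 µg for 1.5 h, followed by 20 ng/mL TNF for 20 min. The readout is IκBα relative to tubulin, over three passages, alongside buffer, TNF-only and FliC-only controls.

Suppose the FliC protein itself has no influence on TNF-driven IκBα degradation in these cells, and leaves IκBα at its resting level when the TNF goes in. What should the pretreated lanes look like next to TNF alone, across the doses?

I start from TNF alone: 20 ng/mL for 20 min should leave a faint IκBα band, since degradation is well advanced and resynthesis has barely begun. If FliC changes neither the starting level nor the degradation, only something else in the preparation could make the pretreated lanes differ.

My main candidate is lipopolysaccharide from BL21, which can survive nickel purification and dialysis and would rise with the protein dose. To matter, it would have to signal strongly enough through TLR4 to alter IκBα turnover within 90 min. But intestinal epithelial lines generally respond weakly to it, and serum-free medium lacks the LPS-binding protein and soluble CD14 that help deliver it. Endotoxin tolerance also usually takes longer and chiefly dampens Toll-like receptor signalling, while TNF reaches IKK through its own adaptors. I therefore wouldn't expect visible protection, even at 10 µg, and the FliC-only lanes would help reveal any activation by the preparation.

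So I would sketch strong IκBα bands for buffer and FliC alone, a faint band for TNF alone, and equally faint bands in every pretreated lane from 100 pg to 10 µg. Tubulin stays even, and the normalised values show no dose trend.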